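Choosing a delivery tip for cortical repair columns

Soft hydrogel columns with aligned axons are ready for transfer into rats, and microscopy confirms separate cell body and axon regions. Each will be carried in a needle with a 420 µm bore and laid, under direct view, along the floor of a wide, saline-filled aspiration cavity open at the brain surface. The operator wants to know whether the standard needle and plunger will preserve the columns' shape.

The standard technique is to retract an open needle over a stationary plunger, and its weakness is that it protects the graft only during release. When a needle is driven through brain, tissue can enter the tip and compress the column beforehand. That calls for a sealed, slit sleeve that is torn open at the target.

Here the needle reaches its destination through saline in an open cavity. No tissue is forced into the bore, so use the standard technique with the tip uncovered.

Load the column in medium without bubbles, noting which end holds the cell bodies. Make sure bleeding has stopped and rinse out loose clot. Approach at a shallow angle under the operating microscope, keeping the tip clear of the walls and just above the floor. Hold the plunger still and draw the needle back slowly so the column settles straight. Compare its length and visible regions with the culture image before closing. If it drifts, wick away a little saline while keeping it moist.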